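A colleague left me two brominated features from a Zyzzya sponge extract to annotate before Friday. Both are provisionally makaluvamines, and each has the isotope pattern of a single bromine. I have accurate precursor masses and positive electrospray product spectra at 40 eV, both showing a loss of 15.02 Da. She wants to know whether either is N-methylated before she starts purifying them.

That shared loss settles nothing for me. The pyrroloiminoquinone core can expel •CH₃, and CH₄ too, without carrying any methyl, presumably by rearrangement. I need to count the carbons on the core.

After correcting for mass bias against known compounds, I will check for the HCN and CH₃NO losses typical of unbranched makaluvamines. Their protonated core lies at m/z 188.0818, or 202.0975 when methylated. Retained bromine adds 77.9105 Da, so I should also search near 265.992 and 280.008.

An extra CH₂ in both the precursor formula and the core ions would justify "putative N-methyl", as would a matching N-methyl reference spectrum. I still have to consider whether that carbon belongs to an O-methyl, an S-methyl or a side chain. A methyl-free formula with unshifted ions means "putatively unmethylated", and anything ambiguous gets no assignment.

Since the approach is unvalidated, I will confirm that it distinguishes methyl-free makaluvamine I from N-methylated A on our instrument. She can locate any methyl by NMR after purification.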